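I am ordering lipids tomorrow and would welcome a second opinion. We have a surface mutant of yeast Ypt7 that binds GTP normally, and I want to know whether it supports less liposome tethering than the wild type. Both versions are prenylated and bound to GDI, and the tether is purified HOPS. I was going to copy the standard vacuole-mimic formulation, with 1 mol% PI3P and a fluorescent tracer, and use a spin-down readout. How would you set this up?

Copying the standard formulation is the usual approach, and its flaw appears when people carry it over to yeast CORVET. That complex needs around 10 mol% PI3P together with the full dilinoleoyl background. Your tether is HOPS, which is far less particular about lipids, so place the order you planned.

Extrude one batch to 100 nm and divide it among wild-type, mutant and no-Rab samples. Load one Rab per 1,000 lipids in 20 mM EDTA and 1 mM GTP for half an hour at 30 °C, followed by 25 mM magnesium chloride. Float a portion to confirm that both Ypt7 versions reach the membrane equally.

Give each sample either buffer or HOPS at several concentrations, such as 25, 50 and 100 nM, since saturation could conceal a mild defect. Use 0.17 mM lipid, wait 10 minutes at 27 °C, and centrifuge at 2,500 × g for 5 minutes. Plot 1 − (fluorescence remaining / fluorescence at the start). With equal loading, a reproducibly lower mutant curve indicates a tethering defect.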